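What does a blocker actually subtract? Neurophysiologists measure an inward sodium leak as the current removed by gadolinium. In low calcium and magnesium, gadolinium apparently removes an unidentified outward current too. The two partly cancel, and the leak is underestimated.

Sleep researchers silence engineered neurons with ivermectin, but high doses promote waking even in mice without the engineered channel. The neurons then seem more important for sleep than they are. Both measurements combine two effects, and the second determines the direction of error.

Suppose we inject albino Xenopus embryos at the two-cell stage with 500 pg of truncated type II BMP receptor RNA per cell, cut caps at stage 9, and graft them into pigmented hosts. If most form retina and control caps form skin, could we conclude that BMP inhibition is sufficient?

This comparison also assigns a reagent's whole effect to one target. The receptor can suppress Activin/Nodal–Smad2 signalling with BMP only partly blocked, probably through shared components. Dual blockade promotes retina, so we risk an overestimate, as with ivermectin. Labs' results are mixed, so check before claiming sufficiency.

1. Inject 0, 30, 60, 125, 250 and 500 pg per cell.
2. At stage 15, blot 20–75 µg of protein for phospho-Smad1/5/8, phospho-Smad2 and total Smads.
3. Graft at the strongest BMP inhibition that spares Smad2. If none does, report dual inhibition.
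4. Outside frog caps, test with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.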